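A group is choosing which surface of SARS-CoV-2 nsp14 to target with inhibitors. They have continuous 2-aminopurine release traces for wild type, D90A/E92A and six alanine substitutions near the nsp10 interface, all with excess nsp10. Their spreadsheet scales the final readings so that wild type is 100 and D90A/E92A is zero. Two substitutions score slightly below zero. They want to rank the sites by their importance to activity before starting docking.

The ranking depends on what a final reading represents. Under a first-order approximation, conversion at time t is x = 1 − exp(−3rt/T), with r the rate relative to wild type and T the time wild type needs for 95% conversion. Once wild type finishes, the spreadsheet computes 100(x − x_m)/(1 − x_m), where x_m is conversion by D90A/E92A.

That equals percent conversion only if x_m is zero. With a hypothetical r of 0.05, x_m reaches about one half at 5T, and anything slower scores negative. Substitutions outside the catalytic motifs can indeed be more disabling. Evidence on whether D90A/E92A retains activity is mixed, so the group must measure it.

They should recalculate conversion as (F − F_RNA)/(F_free − F_RNA), using equimolar enzyme-free RNA and free reporter. They should then rank variants by linear slope per unit enzyme after any lag, because endpoints compress differences.

To attribute weak signals, they should assay separately purified nsp10 and each variant alone, then combined at matched concentrations. Comparable activity alone suggests contamination, while dependence on mixing supports intrinsic catalysis without excluding wild-type carryover. A gel provides an independent check.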